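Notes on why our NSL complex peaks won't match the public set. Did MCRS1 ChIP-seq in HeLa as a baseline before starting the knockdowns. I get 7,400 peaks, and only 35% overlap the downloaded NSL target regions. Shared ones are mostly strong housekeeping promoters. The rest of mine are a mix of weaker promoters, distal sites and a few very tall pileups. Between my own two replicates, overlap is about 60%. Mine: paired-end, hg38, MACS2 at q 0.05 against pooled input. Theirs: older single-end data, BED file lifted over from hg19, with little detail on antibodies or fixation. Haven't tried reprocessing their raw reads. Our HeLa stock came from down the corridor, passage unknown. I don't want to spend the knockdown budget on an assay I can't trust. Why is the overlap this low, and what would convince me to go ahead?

Most likely I'm comparing two differently processed, thresholded peak lists. My own replicates overlap by only 60%, so 35% against older data isn't alarming, and sharing strong housekeeping promoters is what NSL should do. MCRS1 is also in INO80, so some extra sites could be real without being NSL. The very tall pileups are probably repeat or copy-number artifacts. HeLa drift comes last, though I'll get STR and mycoplasma checks before the knockdowns.

First I'll remove hg38 blacklist regions, inspect the pileups in input, and keep peaks passing IDR at 0.05. Then I'll check overlap in both directions and by peak rank, since a short public list caps the percentage. Next I'll run their raw reads through my pipeline, treating mine as single-end, and plot each signal over the other's peaks. Enrichment below the cutoff means thresholding, while none suggests antibody or biological differences.

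The deciding experiment is one small MCRS1 knockdown, with two siRNAs, a western at about 72 h, and ChIP-qPCR at four shared promoters, four sites unique to mine and two negatives. I'll go ahead if my strongest peaks reproduce and their signal clearly falls with depletion, using spike-in for the full experiment. If signal persists despite good depletion, I'll change antibody or tag MCRS1.

That only validates the signal as MCRS1, so I'll budget for KANSL3 ChIP in both control and knockdown cells and read NSL occupancy from that. Even at a true NSL promoter, MCRS1 in INO80 could mask NSL loss. I'll analyze INO80-bound sites separately, with MCRS1 peaks lacking KANSL3 as a control for changes outside NSL.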